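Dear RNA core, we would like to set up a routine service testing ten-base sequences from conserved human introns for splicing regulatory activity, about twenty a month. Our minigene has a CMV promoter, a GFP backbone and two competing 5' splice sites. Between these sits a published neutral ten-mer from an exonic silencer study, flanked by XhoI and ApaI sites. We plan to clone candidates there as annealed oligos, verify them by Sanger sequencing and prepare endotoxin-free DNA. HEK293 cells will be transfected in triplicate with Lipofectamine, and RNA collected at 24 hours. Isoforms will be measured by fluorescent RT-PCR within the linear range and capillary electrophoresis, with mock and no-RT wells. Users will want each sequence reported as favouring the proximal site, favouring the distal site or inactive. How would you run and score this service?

The first thing to draw is where the insert sits. Between competing donors, it is exonic when the proximal site is used and intronic when the distal site is used. Intronic candidates are therefore reasonable here, since they lie downstream of one donor, although any result describes this position in HEK293 cells. Amplification bias between the two products should largely cancel against a reference construct, given PCR in the linear range.

That reference deserves more thought. A silencer study needs a control that does not silence, and a reporter with room to shift away from the proximal site. We need more, namely a true midpoint and room to move both ways. Our ten-mer may have mild enhancing activity that never mattered originally, and its junctions with XhoI and ApaI could create binding motifs. Every candidate replaces it, so removing any such activity would make inert sequences appear to favour the distal site. Likewise, if baseline splicing is almost entirely proximal, real proximal enhancers would look inactive. Triplicates would simply reproduce either error.

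We should also remember that intronic sequences have not been selected to be harmless inside an mRNA. Some will introduce a stop codon into the proximal isoform, which could trigger decay if a splice junction lies more than roughly fifty bases downstream. Others may supply a new donor, though capillary sizing should expose most of those.

I would run the service with two precautions. First, calibrate it with about ten unrelated, predicted neutral inserts and known regulators in each direction, retuning the donors if the baseline is near saturation. Carry representatives in every batch, score the log ratio of proximal to distal product against the neutral median, and call a direction only beyond the neutral spread, reporting the rest as inactive in this reporter. Second, check each assembled sequence for new donors and decay-triggering stops, marking those results as ambiguous. I am fairly confident that trusting one reference is the main risk.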